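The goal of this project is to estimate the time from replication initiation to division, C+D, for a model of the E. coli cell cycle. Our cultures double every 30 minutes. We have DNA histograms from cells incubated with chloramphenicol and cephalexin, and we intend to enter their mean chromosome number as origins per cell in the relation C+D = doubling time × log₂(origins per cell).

Remeasure origins with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) before calculating C+D, using mean chromosome number after about four hours. Chloramphenicol halts protein synthesis quickly but allows more late initiations, which still yield clean peaks. If that inflates origins by a quarter, C+D gains 30 × log₂(1.25), or nearly ten minutes. Even with division blocked and replication complete, the existing histograms thus give only an upper bound on C+D. Reports of this bias are inconsistent, so test both drugs on one divided culture instead of applying a fixed correction.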